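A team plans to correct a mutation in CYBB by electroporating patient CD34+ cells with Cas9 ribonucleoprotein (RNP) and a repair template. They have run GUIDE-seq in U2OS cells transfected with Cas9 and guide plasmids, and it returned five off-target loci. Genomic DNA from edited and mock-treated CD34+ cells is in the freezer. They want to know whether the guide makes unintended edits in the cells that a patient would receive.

Consider how an edit comes to be reported. Amplicon sequencing reads only chosen loci, so for a site edited in CD34+ cells:

P(reported) = P(on the panel) × P(detected, given that it is on the panel).

Read depth improves only the second factor. With GUIDE-seq alone, the first depends on cutting and tag capture in U2OS cells. Prolonged plasmid expression generally increases cutting, but rare breaks can escape tagging, and sites can change rank between systems. All five loci could therefore be negative while an unlisted one is edited.

Raising the first factor requires nominations that do not depend on U2OS cells, which gives the procedure:

1. Search the genome, allowing three mismatches in the 19 PAM-proximal bases.
2. Combine every match with the five loci.
3. Deep-sequence them all in CD34+ cells edited under treatment conditions, against matched controls.
4. Confirm weak signals in independent donors.

Neither factor reaches one, so report the nomination rules and detection limit. Evidence on how often misses occur is thin, but the predicted sites provide a check for this guide.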